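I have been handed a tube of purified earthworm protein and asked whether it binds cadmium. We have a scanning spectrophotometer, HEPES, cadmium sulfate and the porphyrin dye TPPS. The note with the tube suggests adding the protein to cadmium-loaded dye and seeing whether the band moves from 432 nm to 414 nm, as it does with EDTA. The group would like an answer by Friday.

I need released dye to look like free dye, and with protein around it may not. Proteins can bind metal-free TPPS and push its band toward the red. With only 18 nm between the bands, my protein could take the cadmium and still show no 414 nm peak. Adding more would probably make that worse.

So I will include SDS to suppress the dye–protein interaction. I will mix 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, wait for the 432 nm band, and add SDS to 0.1%. Then I will add protein to 0.05 mg/mL and scan from 400 to 450 nm, looking for a rise at 414 nm and a fall at 432 nm against a protein-free blank.

How will I know it works? Cadmium-free dye with protein and SDS should stay at 414 nm, and EDTA added to the complete mixture should produce that peak. Lysozyme at 0.1 mg/mL will be my negative control. Since SDS might unfold my protein, I will confirm either answer by calorimetry without dye or detergent.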